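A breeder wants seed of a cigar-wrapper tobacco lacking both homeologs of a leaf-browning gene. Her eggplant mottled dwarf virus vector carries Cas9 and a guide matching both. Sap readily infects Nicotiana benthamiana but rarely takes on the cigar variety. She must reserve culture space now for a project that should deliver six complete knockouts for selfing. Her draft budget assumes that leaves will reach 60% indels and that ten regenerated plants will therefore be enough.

The variety resists rubbing, so the whole budget depends on first getting extensive infection into its leaves.

**How should she obtain those leaves?** She should graft N. benthamiana onto tobacco rootstocks, allow seven days of healing, and inoculate the scions. Although source-sink reasoning favors tobacco on top, that position yields only about a third as much editing. Support for this is narrow, so she should sequence both homeologs in symptomatic rootstock leaves before committing.

**How many regenerants should she budget for?** Leaves at 60% should give roughly 30% edited plants, apparently because uninfected cells regenerate more readily. Complete knockouts are scarcer still. Dividing the plants needed by a cautious knockout fraction of one in seven gives 42, so about 55 would provide a margin.

**Which plants should supply seed?** She should genotype every target copy and test separately for virus by RT-PCR. Infected knockouts are worth keeping because their seedlings can be expected to be virus-free. After selfing, she must confirm both virus loss and inheritance, since chimeric edits may not transmit.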